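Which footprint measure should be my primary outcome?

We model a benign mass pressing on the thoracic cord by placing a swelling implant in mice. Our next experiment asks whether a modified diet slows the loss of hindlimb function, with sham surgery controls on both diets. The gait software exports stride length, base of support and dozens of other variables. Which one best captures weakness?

None of them can establish weakness alone. Mice protecting painful paws may also shorten their steps and spread their feet. If the diet spares motor pathways but heightens sensitivity, your most capable animals could leave the worst footprints.

Base the outcome on two final tests, comparing each diet with its own shams. Film swimming, where paws bear little weight, at 25–30°C, and divide distance by time for continuous swims clear of the walls. For rotarod, train slowly for 30 minutes daily over five days, then average three runs from 3.5 to 35 rpm, capped at 500 seconds. Leave this until the endpoint, because exercise might alter progression, although that is unproven.

Measure nociception with every gait session, before surgery and fortnightly. After an hour's acclimatization, count withdrawals to ten 0.4 g von Frey touches per paw. Average three tail flick latencies too, since thermal changes can come first.

Poor gait with poor performance supports weakness. Poor gait with better performance and hypersensitivity suggests guarding. Evidence for that reading is limited, so check whether a non-sedating analgesic improves the walking.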